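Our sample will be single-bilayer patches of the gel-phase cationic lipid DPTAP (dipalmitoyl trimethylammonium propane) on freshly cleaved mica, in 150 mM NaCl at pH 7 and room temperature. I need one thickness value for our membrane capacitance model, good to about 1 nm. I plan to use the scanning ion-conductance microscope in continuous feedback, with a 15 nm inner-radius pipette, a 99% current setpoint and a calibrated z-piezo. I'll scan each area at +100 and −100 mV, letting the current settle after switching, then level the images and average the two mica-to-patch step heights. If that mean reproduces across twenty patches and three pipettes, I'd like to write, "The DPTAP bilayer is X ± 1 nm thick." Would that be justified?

Your step height equals the physical step only if the pipette hovers equally far above mica and lipid. A calibrated piezo and levelling take care of scale and tilt, and a non-contact scan should not compress a gel-phase bilayer. But the feedback holds current constant, and you are crossing from a negative surface to a strongly positive one.

The Debye length is about 0.8 nm, which looks reassuring beside a gap on the order of the pipette radius. However, counterions conduct along the surface and cause concentration polarization near the tip. At a 99% setpoint the approach curve is shallow: if the 1% drop develops over roughly 15 nm, a current change of just 0.1% moves the pipette by about 1.5 nm.

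Averaging the two polarities removes the part of this error that reverses with voltage. It leaves any part that does not, including excess surface conductance and asymmetric rectification. Could that remainder matter? Your solution contains about 0.18 ions per cubic nanometre, so a difference of only 0.2 mobile excess ions per square nanometre conducts like roughly another nanometre of electrolyte. Both surfaces have around two charged sites per square nanometre. Many will be neutralized by bound ions, but nothing ensures that the remainders match, particularly as one attracts sodium and the other the more mobile chloride.

A correct mean would reproduce across twenty patches and three similar pipettes, but so would one shifted by a few nanometres, because every measurement shares the same charge contrast. The bias might be small, but these data would not establish that.

So the sentence would not be justified. Take the thickness from low-force atomic force microscopy in the same buffer instead. For the capacitance model, remember that this step includes headgroups and any underlying water, so it exceeds the insulating core thickness.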